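A protein biochemist would naturally assume that particles of similar size purify together. But I read that when bacteria build both carboxysomes and propanediol utilisation compartments, two similar-sized protein shells holding enzymes, the usual preparation of one can show no activity from the other. Nobody knows why.

A DNA example is better understood. Binding to magnetic cleanup beads depends steeply on strand length, so at roughly 40% isopropanol, a 30-nucleotide strand mostly goes out with the liquid while a 60-nucleotide strand is largely kept. I can't claim a common mechanism, but in each case a procedure that suits one target quietly excludes another.

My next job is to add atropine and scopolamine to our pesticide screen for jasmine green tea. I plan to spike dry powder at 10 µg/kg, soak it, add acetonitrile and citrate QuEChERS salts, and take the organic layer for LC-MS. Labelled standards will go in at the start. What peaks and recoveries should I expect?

I too am borrowing a separation designed for something else. Most of our pesticides behave like the long strands and enter the fraction I keep. The alkaloids could be my short strands, with charge doing the sorting: near pH 5 they are protonated, and probably remain in the soaking water.

I expect markedly weaker peaks than a dry extraction would give, though I must measure by how much. Corrected recoveries may still look perfect, because the labelled standards will be lost in step. I could easily approve a method that misses lightly contaminated tea.

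The alkaloids therefore get their own portion, without water. I'll shake 2.5 g with 20 mL of acetonitrile for half an hour, add 1.6 g of salts, and centrifuge. Alongside it I'll run the soaked version with equal acetonitrile, comparing raw areas for spikes added before and after extraction. Unless soaking wins that comparison, the powder stays dry.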